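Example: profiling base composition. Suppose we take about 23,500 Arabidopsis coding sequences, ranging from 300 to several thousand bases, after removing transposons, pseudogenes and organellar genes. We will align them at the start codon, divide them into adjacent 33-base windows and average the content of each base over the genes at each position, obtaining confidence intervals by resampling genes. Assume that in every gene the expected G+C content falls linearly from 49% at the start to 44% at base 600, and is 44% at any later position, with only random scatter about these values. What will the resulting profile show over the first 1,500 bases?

The profile will show G+C falling in a straight line from about 49% to 44% at base 600, then staying flat at 44% through base 1,500. A+T will mirror it, rising from 51% to 56%. The first window will average about 48.9% G+C, and each successive window will be about 0.275 percentage points lower until the bend, which falls in the nineteenth window.

Shorter genes begin to leave the average after base 300, which could create a false gradient if they differed in composition from longer ones. Here, however, every gene has the same expected content at a given position, whatever its length. Whichever genes remain, their average estimates the same value, so losing the short ones affects only precision.

The confidence intervals will widen gradually along the profile but remain narrow, at roughly ±0.1 to 0.2 percentage points, because thousands of genes still contribute at base 1,500. The five-point decline and the plateau will both be clear, and will faithfully reflect the pattern within genes.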